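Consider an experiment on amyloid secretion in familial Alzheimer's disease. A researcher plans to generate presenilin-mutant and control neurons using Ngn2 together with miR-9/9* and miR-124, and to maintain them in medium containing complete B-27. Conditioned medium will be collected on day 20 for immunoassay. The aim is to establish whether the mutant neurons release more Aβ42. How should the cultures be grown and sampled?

Culture conditions should be chosen for the quantity being measured. Had the endpoint been spare respiratory capacity, these cells would warrant a comparison of two media, since antioxidant-rich medium can leave an early deficit unseen that a reduced-antioxidant recipe brings out. Agreement between laboratories on that effect is incomplete, which is why it is checked in one's own lines. Here the endpoint is secreted Aβ42. The mutants' increased release is detectable in complete medium, so the ordinary procedure applies.

1. Induce all lines in parallel with 2 µg/mL doxycycline for five days, using matched cell densities and several wells per line.
2. Withdraw doxycycline and maintain the neurons in complete medium from a single supplement lot, feeding every three days.
3. On day 17, replace the medium fully with an equal, measured volume in every well. Peptide accumulates over time, so the collection interval must also be equal. Incubate some medium without cells as a blank.
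4. On day 20, collect the medium into low-binding polypropylene tubes on ice. Centrifuge to remove debris and freeze single-use aliquots at −80 °C.
5. Count the cells or measure total protein in each sampled well, and note any signs of poor viability.
6. Measure Aβ42 and Aβ40 in duplicate, with standards in a matching matrix and both genotypes on every assay plate. Confirm that samples lie within the standard curve.
7. Correct for the blank and report Aβ42 relative to cell number or protein. Also report the ratio of Aβ42 to Aβ40, which is less sensitive to differences in culture density.
8. Repeat with independent differentiations, averaging replicate wells before comparing lines.

Consistent collection and careful handling matter most, as Aβ42 readily aggregates and sticks to plastic. A second maintenance medium would double the culture work without being needed to answer the question. The researcher should grow the neurons in complete B-27 and collect on day 20.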